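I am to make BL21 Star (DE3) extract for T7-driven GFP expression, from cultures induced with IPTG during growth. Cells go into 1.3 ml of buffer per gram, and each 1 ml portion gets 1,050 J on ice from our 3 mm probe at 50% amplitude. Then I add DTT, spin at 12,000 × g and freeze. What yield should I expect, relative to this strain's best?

A shortage of T7 polymerase is the obvious fear, but the induction covers that. What bothers me is a forceful setting with nothing milder beside it. Useful output often peaks at moderate drive, because unwanted processes gain ground beyond it. Enamel regrowth behaves this way: a very concentrated mineral solution lays down a disordered crust, probably because spontaneous precipitation swamps guided growth.

My drive is sonication, and 1,050 J/ml is about twice the optimum for this setup. So I should expect a reduced yield, which I might easily blame on the plasmid. Harsh lysis may release interfering nucleic acids and debris, though that is untested.

This strain's reputation for needing no run-off, the warm incubation after clarification, holds near 540 J/ml. Near 1,070 J/ml, run-off recovers lost activity, even with T7. I'll therefore stop at 540 J and freeze directly. Any portion that does get the full dose will have an hour at 37°C and a second spin before freezing, and I won't count on complete recovery.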